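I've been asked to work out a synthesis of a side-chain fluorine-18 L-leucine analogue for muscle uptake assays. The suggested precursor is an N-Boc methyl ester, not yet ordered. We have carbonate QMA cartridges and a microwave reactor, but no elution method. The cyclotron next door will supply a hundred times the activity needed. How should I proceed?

Most people would worry about decay, but that surplus covers it easily. I'm more concerned about heating a molecule with two reactive sites while wanting only one to respond. Preparation then tends to generate impostors, as when slightly acidic plant extracts turn arogenate into phenylalanine and inflate its reading.

For me, resin-derived base could remove the alpha proton, and I'd be assaying D tracer as L. That's only a suspicion for leucine, but tyrosine-type N-Boc methyl esters come out almost racemic, even with tosylate.

Since protection appears to outweigh elution, I'll order the N-trityl tert-butyl ester. I'll rinse a 46 mg cartridge with 2 mL of water, skipping bicarbonate because it makes the eluate more basic. After trapping and a methanol wash, I'll elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol. Chiral HPLC before and after labeling should show whether the configuration survives.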